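Anyone who stains tissue would expect a stable dye to mean a stable specimen. But mouse cochleae left beyond a week or two in dibenzyl ether, a clearing solvent, acquire a far-red glow in one pigmented layer. Nobody knows why. It can outshine true labelling, and controls lacking the primary antibody should expose it.

Neuroscientists face a related puzzle with Archon1, a voltage indicator reputed to resist fading. In lamp-lit brain slices, its recordings can fade quickly, possibly because the tissue's natural fluorescence is dying away. Unlabelled slices are the suggested check. Either way, light from the material risks being read as light from the probe.

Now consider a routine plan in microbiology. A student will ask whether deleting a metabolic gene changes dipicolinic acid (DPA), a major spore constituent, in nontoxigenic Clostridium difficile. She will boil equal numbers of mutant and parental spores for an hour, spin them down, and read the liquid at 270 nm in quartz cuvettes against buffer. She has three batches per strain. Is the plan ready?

Her blank contains nothing from the specimen, although her reading includes everything the specimen sheds. Under that arrangement, any overlapping substance becomes apparent target. The overlap here is in absorbed light, with other spore-associated compounds standing where the glowing tissue stood. They raise the estimate, and could make an essential gene for DPA look irrelevant. The microscopists need separate control specimens, whereas she can divide each batch.

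The plan needs two additions, because spores almost without DPA can absorb strongly at 270 nm before they are ever boiled. First, every batch needs an equal, unboiled portion held at 37°C for the same hour, since the background differs between batches. She should report both readings and subtract. Second, she should test both liquids with terbium, whose fluorescence at 545 nm reveals DPA specifically. Provided that this assay recovers a known addition of DPA, it should decide any disagreement with absorbance.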